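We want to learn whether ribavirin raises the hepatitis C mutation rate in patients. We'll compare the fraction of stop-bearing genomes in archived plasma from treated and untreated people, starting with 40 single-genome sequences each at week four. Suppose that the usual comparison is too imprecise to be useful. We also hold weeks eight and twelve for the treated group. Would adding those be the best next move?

Going back to the same population yields more observations, but not necessarily as many new events. If a change is handed down, later samples rediscover it, and the count grows while the error bars shrink on no fresh evidence.

Your assay takes each stop to be newly made because it should kill its genome. In patients, however, some defective genomes persist, probably because intact neighbours within the cell provide what they lack. Counting their descendants overstates the rate and its precision. A lingering lineage or two in the treated group could then pass for a convincing drug effect.

So first recount by origin: an identical stop within one patient usually represents one mutation, however many visits it spans. Among 120 genomes, independent matches are negligible at ordinary polymerase error rates, and even at several times those rates.

Host editing is the exception. Begin by checking tryptophan codons for excess G-to-A changes, but since ribavirin also promotes these, infer editing only if G-to-A changes across the sequences are concentrated in APOBEC3-preferred contexts. If you find it, estimate those sites separately and retain their repeats unless there is evidence of common descent. Group the remaining stops by patient, founder lineage, position and substitution, pooling dates, and count each group once. Keep all genomes in the denominator and calculate exact Poisson intervals. If these are still too wide, add sequences to both groups on matching schedules, checking each new stop against that patient's earlier ones before counting it.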